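An endpoint chosen with responsive specimens will underestimate the capacity of slower ones. Certain enzyme inhibitors, for example, take hours to become irreversible, probably because they bind well before they react. Dilute the mixture early and the enzyme recovers, so the compound is wrongly classed as unable to inactivate it.

Diagnostic cultures of Campylobacter fetus show the same pattern without sharing the chemistry. Some isolates make hydrogen sulfide too slowly to register at 72 hours and are assigned to the non-producing type. An early negative is therefore treated as pending and read again on day five.

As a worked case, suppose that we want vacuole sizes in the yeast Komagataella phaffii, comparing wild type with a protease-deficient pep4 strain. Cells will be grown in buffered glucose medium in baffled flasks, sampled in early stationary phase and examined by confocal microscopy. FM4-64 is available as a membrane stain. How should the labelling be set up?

We must choose an endpoint for cells that are ageing, of a different species and, in one strain, impaired. Any of these could make a borrowed interval too short. The chase is our incubation, and a stained rim our positive result. Ending too soon would leave dye in endosomes, which we might measure as abnormally small vacuoles.

Saccharomyces cerevisiae supplies a first estimate. Its chase lengthens from 30 minutes in log phase to about three hours in early stationary phase, and that is often insufficient for pep4Δ and atg15Δ. With the cause unknown, transfer to Komagataella must be tested. Pulse with 2 µM dye for five minutes, wash and chase in spent medium, and sample at 0.5, 3, 4 and 5 hours. For each strain, select the first time at which rims reliably agree with transmitted light. Then stagger pulses to image both at the same culture age.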